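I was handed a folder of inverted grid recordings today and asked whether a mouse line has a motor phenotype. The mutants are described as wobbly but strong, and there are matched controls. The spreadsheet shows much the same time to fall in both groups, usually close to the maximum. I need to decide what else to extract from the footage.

My instinct is to count dangling hindlimbs as failures, but that could make the controls look worst. Capable mice climb and sometimes hang from their forepaws, while ataxic ones stay attached and hesitate.

I'll code the files and tally those releases as a tentative sign of ability, logging clear slips elsewhere. I'll also count and time pauses, starting with a one-second minimum because many are short. More pausing will mean worse performance. Since this reading isn't widely established, I'll check within each genotype that mice releasing more also stumble less on a beam.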